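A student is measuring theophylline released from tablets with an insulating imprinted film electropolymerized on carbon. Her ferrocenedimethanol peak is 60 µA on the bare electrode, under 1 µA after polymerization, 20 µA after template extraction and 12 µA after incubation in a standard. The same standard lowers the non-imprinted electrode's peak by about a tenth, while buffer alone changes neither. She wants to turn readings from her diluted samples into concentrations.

**1. When would ferrocenedimethanol be a poor reporter, and does that apply here?**

It fails when extraction leaves a film so thin and porous that the probe reacts almost as it would on bare carbon. Rebinding then has little effect, however completely the original coating blocked it. For thin anionic films, that is the reason to begin with ferricyanide.

Here, the extracted peak is only one third of the bare peak. The emptied film plainly still hinders the probe, so she should continue with ferrocenedimethanol.

**2. What response does her standard give?**

She uses the ordinary fractional decrease, S = (I₀ − I)/I₀, with I₀ measured after extraction and I after incubation. This gives (20 − 12)/20 = 0.40. The bare current does not enter the calculation. Her response comfortably exceeds the control's value of roughly 0.10, and the steady blank argues against drift. She can read the decrease as binding, some of which is nonspecific.

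**3. How should she obtain the sample concentrations?**

She should keep her preparation, extraction and scan settings unchanged, taking a new film for each measurement unless she has shown that reuse works. For every standard, she records I₀, rinses with a fixed amount of water and incubates with stirring, without probe, until the response stops changing. She then rinses in the same manner and records I.

Next she fits S = a + b log₁₀ C over the range that proves linear. She calibrates non-imprinted films too, because a good margin at one concentration does not guarantee different slopes. Samples receive identical handling, and each concentration follows from C = 10^((S − a)/b), multiplied by the dilution factor. Before reporting, she checks a blank containing the tablet's other ingredients, recovery of added theophylline and interference from relatives such as caffeine.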